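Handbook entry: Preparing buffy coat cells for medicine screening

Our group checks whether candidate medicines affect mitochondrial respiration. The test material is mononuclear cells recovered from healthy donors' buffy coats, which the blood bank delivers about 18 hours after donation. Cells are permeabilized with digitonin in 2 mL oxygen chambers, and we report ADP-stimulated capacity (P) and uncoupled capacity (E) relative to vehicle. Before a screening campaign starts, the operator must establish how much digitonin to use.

1. **Calibrate on vehicle-treated cells of the usual age.** Stored cells become more sensitive to digitonin, so a freshly drawn sample is a poor substitute. Finish within 24 hours of donation.

2. **Fill chambers with 5 million cells/mL or more.** Sparse suspensions can give falsely low capacities.

3. **Stay below the peak of a stepwise titration.** With rotenone, succinate and ADP, these cells respond in two phases, and the maximum is already an overdose. Using it suppresses E even in the vehicle control.

4. **Run the whole assay at each candidate dose.** This is the essential step, because the first sign of excess appears on uncoupling. Assign 2, 3, 4, 5 and 6 µg/million cells to separate chambers. Incubate with pyruvate and malate for about 15 minutes, then record P after ADP, glutamate and succinate. Record E by FCCP titration.

5. **Protect the E measurement.** Use small FCCP increments and no more than 50 nM oligomycin, if any. An excess of either can imitate detergent overdose.

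6. **Correct both rates.** Deduct the oxygen consumption left after rotenone and antimycin A, since it does not reflect respiratory chain capacity.

7. **Adopt the dose giving the closest agreement between high P and high E.** Healthy mononuclear cells should give roughly equal values. E above P suggests that ADP cannot reach every cell. E below P suggests overdose, and a fall in both means overdose whatever their ratio.

8. **Hold that dose fixed for treated cells.** A medicine may truly restrict phosphorylation, and adjusting the ratio to 1 would hide its effect. Flag runs where either capacity is under 80% of the other, repeat them at adjacent doses, and document any exclusions.

9. **Repeat the calibration for every new lot.** The usual optimum of 3–6 µg/million cells rests on one laboratory's experience, so our own dose series takes precedence.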